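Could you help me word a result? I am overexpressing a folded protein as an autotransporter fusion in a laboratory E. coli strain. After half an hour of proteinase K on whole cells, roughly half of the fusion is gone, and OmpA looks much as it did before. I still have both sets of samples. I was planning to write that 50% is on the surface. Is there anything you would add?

Hold that sentence, because you could get this blot with nothing displayed. Awkward fusions can open the envelope to protease, and OmpA often survives damage that exposes soluble periplasmic proteins to substantial digestion.

First, probe your saved samples for SurA. Next, work out the fraction remaining, digested divided by mock, for both SurA and your fusion. If SurA has also roughly halved, you have not shown exposure. If your fusion consistently drops well beyond SurA, exposure is supported. Finally, back that up by staining unpermeabilized cells alongside displayed and periplasmic controls.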